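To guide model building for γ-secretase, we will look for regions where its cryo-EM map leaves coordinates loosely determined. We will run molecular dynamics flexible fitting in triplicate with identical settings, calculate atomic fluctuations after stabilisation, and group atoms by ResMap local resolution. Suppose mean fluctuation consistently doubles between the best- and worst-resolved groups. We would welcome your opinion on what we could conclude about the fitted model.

Let's start with what holds each atom in place. We have thermal energy, about 0.6 kcal/mol at 300 K, working against the force field and the map potential. In a harmonic well, mean-square fluctuation is 3kT divided by stiffness. As rough examples, a 0.5 Å fluctuation implies 7 kcal/mol/Å², and 1 Å implies 1.8. Doubling therefore means about fourfold weaker confinement.

We might worry that this is circular, since blurred density gives shallower restraints. At fixed well depth, stiffness falls with the square of width, so going from roughly 3 Å to 6 Å resolution could supply the whole factor of four. That would undermine a claim about native motion. But we are asking where the map holds coordinates loosely, so this is the effect we want to detect. Packing also contributes, because exposed loops move more than buried helices. Even there, large fluctuations tell us that the density is failing to pin the atoms down, and comparing backbone atoms will keep mobile side chains from inflating the contrast.

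Next we set the timescales side by side. Rattling within a well takes picoseconds, so nanoseconds of stable trajectory sample it adequately. Changing a helix register can take microseconds or much longer, so three runs could share the same wrong register. This matters little for ranking looseness, but it means small fluctuations cannot certify correctness.

We can conclude that, under these fitting settings, the model is reproducibly less tightly determined in the worst-resolved regions, with about twice the positional spread. That is a sound guide to where we should build conservatively, withhold side-chain detail or show alternative conformations. The absolute values and the ratio depend on map weighting and temperature, so we should report them as relative precision of the fit, without treating them as calibrated coordinate errors or γ-secretase's physiological motions.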